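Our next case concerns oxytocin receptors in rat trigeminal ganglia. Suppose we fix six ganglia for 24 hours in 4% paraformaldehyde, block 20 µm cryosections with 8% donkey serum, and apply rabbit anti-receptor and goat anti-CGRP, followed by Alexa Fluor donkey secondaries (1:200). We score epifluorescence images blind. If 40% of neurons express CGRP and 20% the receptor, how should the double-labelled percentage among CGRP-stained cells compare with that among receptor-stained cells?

I start by noticing that both percentages have the same numerator, the number of neurons carrying both labels. Only the denominator changes, and the CGRP population is twice the size of the receptor population. What I need to check is whether the stained populations would preserve that ratio.

Could I be missing many positive cells? A day in paraformaldehyde can mask some epitopes, and oxytocin receptor antibodies vary in specificity, so the stained fraction need not match the expressing fraction exactly. To erase the difference, though, I would have to miss half the CGRP neurons or double the receptor count. CGRP stains robustly in fixed ganglia, and losing weak receptor signal would widen the difference. I would want a validated receptor antibody, but nothing here suggests false staining on that scale.

I also wonder about superimposed profiles, since epifluorescence collects light through the whole 20 µm section. A CGRP fibre crossing a receptor-positive soma could look like double labelling. However, these somata are roughly as wide as the section is thick, or wider, so scoring cytoplasmic staining in profiles with a visible nucleus should keep that error small. It would mainly raise the shared numerator, with little effect on the ratio.

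I therefore expect the double-labelled percentage among CGRP-stained cells to be about half that among receptor-stained cells. For example, if 10% of all neurons carried both labels, that would be 25% of CGRP cells and 50% of receptor cells. I cannot derive the actual overlap from the two frequencies, but it can reach at most 50% of CGRP cells, at which point every receptor cell would be double-labelled.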